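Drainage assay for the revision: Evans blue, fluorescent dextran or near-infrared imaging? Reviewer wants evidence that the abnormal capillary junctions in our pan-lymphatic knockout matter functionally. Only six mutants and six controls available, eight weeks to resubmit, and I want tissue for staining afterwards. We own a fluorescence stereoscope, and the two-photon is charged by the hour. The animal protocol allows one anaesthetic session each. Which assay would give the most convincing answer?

I would use fluorescent dextran in the ear, imaged on your stereoscope. It tests uptake where the abnormal junctions are, costs little, and lets you stain the very vessels you imaged. Choose a lysine-fixable dextran, ideally 2,000 kDa, which stays out of blood capillaries, in a colour that suits your antibodies.

Make the single session terminal. Keep the mouse at 37°C and inject 0.5 to 1 microlitre at about 5 to 10 mg/ml intradermally near the ear tip, using a Hamilton syringe and a fine needle. Inject slowly, because pressure forces tracer into lymphatics and can hide an uptake defect. Image immediately and every five minutes for 30 minutes at fixed, unsaturated exposure. Then cull, image the draining cervical nodes, and fix both ears for VE-cadherin and LYVE1, leaving the uninjected ear as your undisturbed sample.

Choose one primary readout beforehand. I would use draining node fluorescence normalised to the initial depot signal, supported by vessel filling and leakage, since depot clearance is small over 30 minutes. Work blind, alternate genotypes, define a failed injection in advance, and count each mouse once. Six per group will only reveal a fairly large effect, so spend the first two weeks getting reproducible injections and checking the timing in spare wild types.

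Near-infrared imaging is better if you can borrow an imager and the reviewer wants clearance rates or collector pumping, but clearance usually needs repeated measurements over hours, which fits your protocol poorly. Evans blue is a cheap fallback for gross drainage failure, but it is less sensitive, its far-red fluorescence interferes with staining, and extraction consumes the tissue. You do not need the two-photon.

Because the knockout is pan-lymphatic, reduced delivery to the node could also reflect faulty collectors. Poor capillary filling points to uptake, whereas good filling followed by leakage or backflow points downstream. However, severe collector damage can itself disorganise capillary buttons, so even poor uptake may be secondary. Stain collector junctions, valves and smooth muscle in the same animals to address that before the reviewer asks, identifying collectors by valves and position since mutant ones can acquire LYVE1. Report any deficit as impaired drainage, without claiming that capillaries need the gene themselves. That would take capillary-restricted or sparse deletion with healthy collectors.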